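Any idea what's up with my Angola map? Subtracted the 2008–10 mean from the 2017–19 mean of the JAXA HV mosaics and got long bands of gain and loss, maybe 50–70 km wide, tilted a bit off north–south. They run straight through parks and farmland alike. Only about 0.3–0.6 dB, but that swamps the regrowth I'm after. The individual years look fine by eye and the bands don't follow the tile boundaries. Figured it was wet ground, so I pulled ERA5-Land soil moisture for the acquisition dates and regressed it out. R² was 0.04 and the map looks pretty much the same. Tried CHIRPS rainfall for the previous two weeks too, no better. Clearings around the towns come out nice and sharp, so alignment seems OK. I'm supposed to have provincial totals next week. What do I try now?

Those bands are almost certainly the satellite's orbit paths, which match that width and tilt. Each mosaic is stitched from strips acquired on different dates, with small offsets from calibration, moisture and season. JAXA's brightness balancing probably obscures the weather signal too, so I'd drop the regression and downweight bad strips using the change data.

1. Overlay each year's date layer, using the latest release. Band edges should follow date boundaries. Check every year, since ALOS and ALOS-2 use different paths.

2. Add 2007 and 2020. Mask water, floodplains and steep slopes, aggregate to 100 m in linear power, and calculate annual percentage change for all 16 pairs of early and late years.

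3. In windows about 240 km across track by 90 km along, split each map by days between acquisitions, isolating each path combination. For each segment, calculate the first and third quartiles of change, and the fraction of wooded pixels exceeding the median across all pairs.

4. Flag segments with any statistic outside that window's 10th to 90th percentiles across all pairs. Shift the window by a third and repeat, masking areas from a pair if flagged in over half their windows.

5. Rebuild your means and acquisition dates, weighting each year by its surviving pairs at that pixel. Convert to biomass, subtract and divide by each pixel's interval.

6. Screening misses bias shared by a whole period, so tie the periods together using mature, undisturbed woodland, ideally with remeasured plots. Any widespread real gain in a reference assumed stable will be removed too.

7. Check that clearings remain and withheld stable sites show no steps, aiming for about 0.1 dB or less. These settings are starting points, so recalculate totals varying windows, percentiles and reference sets, and dropping one year at a time. Include that spread in your uncertainty, because strip errors don't average away over pixels.

If seams remain, take median dB steps between matching woodland within a few kilometres either side, after subtracting the multiyear median. Solve for one offset per strip and year by least squares, constrained to average zero. Add incidence angle or cover terms if needed.

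If time runs short, subtract the median change of stable woodland within each band of your existing map. Report clearing losses by province, and give regrowth only where it exceeds the residual striping, marking the rest as unresolved.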